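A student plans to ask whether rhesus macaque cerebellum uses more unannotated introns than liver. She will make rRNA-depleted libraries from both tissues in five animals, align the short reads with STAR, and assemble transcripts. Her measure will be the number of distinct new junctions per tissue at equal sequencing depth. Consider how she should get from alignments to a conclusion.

She should run EASTR on one sample per tissue and inspect what it flags before assembling anything.

Question 1. What is she looking for, and why?

She is looking for false introns that STAR reports between nearby similar repeats. These are known in human cortex, where suspect junctions take a five- to eightfold larger share of spliced alignments in depleted than in poly(A) libraries. Her pilot will show how much they matter in macaque. EASTR compares 100-base windows around both splice sites and counts genomic copies of the shared sequence.

Question 2. Why not simply keep canonical junctions found in all five animals?

The false ones can be canonical, reproducible and even annotated. If one tissue yields more of them, it will appear to splice more diversely.

Question 3. How should the pilot guide her?

She should examine the flagged junctions and realign their reads end-to-end without splicing. If flags are negligible in both tissues, or the reads mostly need a splice and reach unique sequence on both sides, she can proceed with ordinary checks. If many fit a repeat copy with few differences, she should filter all ten samples, save the flags, report each tissue's flagged fraction and compare the recounted junctions.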